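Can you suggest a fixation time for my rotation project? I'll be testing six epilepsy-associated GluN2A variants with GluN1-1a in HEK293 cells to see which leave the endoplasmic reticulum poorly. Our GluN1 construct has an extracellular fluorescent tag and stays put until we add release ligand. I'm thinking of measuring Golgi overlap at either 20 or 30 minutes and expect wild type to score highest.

Either time could make healthy receptors look trapped. In these cells, GluN1/GluN2A reaches the surface within roughly an hour without noticeably concentrating in the Golgi, so overlap misses its export.

Other labs' results are mixed, so first follow your wild type's Golgi and surface signals over that hour, using GluN1/GluN3A to show that you can detect Golgi accumulation. For the six variants, fix at 60 minutes and stain the external tag without permeabilizing. Divide background-subtracted staining by the tag's own fluorescence, and compare each variant with released wild type.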